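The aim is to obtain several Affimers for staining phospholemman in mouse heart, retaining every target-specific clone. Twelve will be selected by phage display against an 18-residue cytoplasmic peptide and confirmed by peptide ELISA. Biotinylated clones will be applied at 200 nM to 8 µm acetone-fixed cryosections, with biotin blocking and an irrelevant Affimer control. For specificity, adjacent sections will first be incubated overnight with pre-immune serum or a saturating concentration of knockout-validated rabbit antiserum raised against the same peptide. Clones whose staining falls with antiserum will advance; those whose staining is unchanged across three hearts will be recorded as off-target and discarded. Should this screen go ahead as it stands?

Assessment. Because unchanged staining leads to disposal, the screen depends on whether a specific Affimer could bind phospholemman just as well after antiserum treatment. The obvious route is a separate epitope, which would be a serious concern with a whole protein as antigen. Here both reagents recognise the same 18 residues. But must they recognise the same part of them? Two linear epitopes of seven or eight residues would fit, and even a polyclonal response can favour one immunogenic end. An Affimer selected in vitro could bind the other. Neither saturation nor knockout validation shows that the antiserum covers that end, and three hearts would simply repeat the ambiguity.

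Unchanged staining could therefore mean either an uncovered epitope or another molecule, and the screen should not go ahead with its present discard rule. Blocked clones can advance. Unblocked clones should be kept as unresolved, then tested on phospholemman-knockout heart beside wild type and rejected only if staining persists. The frequency of incomplete coverage is uncertain, but the risk matters when every specific clone must be retained.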